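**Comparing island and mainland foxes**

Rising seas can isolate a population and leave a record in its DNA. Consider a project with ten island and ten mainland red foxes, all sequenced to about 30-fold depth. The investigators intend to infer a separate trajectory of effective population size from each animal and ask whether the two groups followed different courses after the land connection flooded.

Choose PSMC's time intervals fox by fox. Subdividing the earliest-listed, youngest interval may either abolish or manufacture a recent spike, so a uniform setting can make similar animals look different. Plot each genome under `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, always including that first, unsplit `-p` option. Take the curve with the mildest jumps confined to one interval, whichever history it favors. This screens out likely artifacts without guaranteeing the truth. Accept a contrast between island and mainland only if it also shows when the foxes share a pattern.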